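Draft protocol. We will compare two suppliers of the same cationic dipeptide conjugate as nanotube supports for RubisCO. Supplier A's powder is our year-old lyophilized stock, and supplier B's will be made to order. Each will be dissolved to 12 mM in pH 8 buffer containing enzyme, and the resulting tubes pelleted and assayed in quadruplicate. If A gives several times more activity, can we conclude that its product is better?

Comments. The enzyme is present from the moment each powder dissolves, so it experiences whatever physical state that powder is in. Materials with one formula can differ in how much is already assembled, and a comparison like this may measure that difference instead of quality.

For RubisCO the state matters: the free conjugate inhibits it, but finished nanotubes carry it with little loss. Tubes can develop in lyophilized stock, so A may win merely by releasing less monomer. You could reject B unfairly, and then be disappointed by A's next shipment. Bring both to the same state before they meet the enzyme.

1. Look for existing tubes in both powders by electron microscopy.
2. Assemble each at 12 mM in buffer alone, sonicating briefly and waiting three days at room temperature.
3. Remove residual monomer by pelleting for an hour at about 400,000 g and 4 °C, then resuspending in fresh buffer.
4. Load equal masses of tubes with equal RubisCO for 16–20 hours at 4 °C, pellet again and compare activities.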